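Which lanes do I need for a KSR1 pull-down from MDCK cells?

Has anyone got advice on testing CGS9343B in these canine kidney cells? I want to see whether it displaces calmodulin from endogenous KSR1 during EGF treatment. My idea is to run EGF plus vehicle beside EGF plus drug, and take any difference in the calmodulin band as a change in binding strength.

You also need both treatments without EGF. In mouse fibroblasts overexpressing KSR1, EGF quickly wipes out calmodulin recovery, and CGS9343B stops that happening without shifting the baseline. The drug lane ends up darker simply because the control lost its complex. Endogenous KSR1 in MDCK cells may differ, so check.

Starve the cells, process all four conditions together, and lyse and wash in 1 mM calcium, since chelators remove the binding. Normalize calmodulin to the KSR1 pulled down, then base your conclusion on how far each EGF lane moves from its own unstimulated control.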